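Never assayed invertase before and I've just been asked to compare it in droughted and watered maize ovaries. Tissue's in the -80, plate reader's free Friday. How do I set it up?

Measure glucose released from sucrose, assaying soluble acid (vacuolar) and cell wall invertase separately, since both matter in droughted maize ovaries. Aim for five or six plants per treatment, matched for stage and ear position, with the pedicel consistently included because it holds much of the wall activity.

1. Grind in liquid nitrogen and weigh about 50 mg frozen. Extract in 500 µL of cold 50 mM HEPES, pH 7.4, with 5 mM magnesium chloride, 1 mM EDTA, 2 mM DTT and 1 mM PMSF. Avoid Tris, which inhibits invertase.
2. Spin at 14,000 g for 10 minutes at 4°C. Desalt the supernatant on a spin column to remove the ovary's own sugars. This is your soluble fraction.
3. Wash the pellet three times and resuspend in 500 µL of buffer. Assay this wall suspension directly, using cut tips.
4. Mix 20 µL of either fraction with 180 µL of 100 mM sodium acetate, pH 4.8, containing 100 mM fresh sucrose. Shake at 30°C for 30 minutes, in duplicate. Give every sample a time-zero blank, and include a sucrose-only blank.
5. Neutralise with about 50 µL of 1 M HEPES, pH 8, immediately heat at 95°C for three minutes, and spin. Neutralising first prevents acid hydrolysis of sucrose.
6. Measure 20 to 50 µL with a hexokinase glucose kit at 340 nm in a UV-compatible plate, against 0 to 50 nmol glucose. A glucose oxidase kit also works, but DTT can interfere.

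Subtract the blanks and report µmol glucose per minute per gram and per ovary, because drought changes both water content and size. Count and weigh the ovaries frozen before grinding so that you can do this.

Before Friday, try one sample from each treatment at three dilutions for 15, 30 and 60 minutes, and choose conditions where glucose is proportional to both. If you have no desalting columns, the time-zero blanks will do, provided the background is small beside the signal.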